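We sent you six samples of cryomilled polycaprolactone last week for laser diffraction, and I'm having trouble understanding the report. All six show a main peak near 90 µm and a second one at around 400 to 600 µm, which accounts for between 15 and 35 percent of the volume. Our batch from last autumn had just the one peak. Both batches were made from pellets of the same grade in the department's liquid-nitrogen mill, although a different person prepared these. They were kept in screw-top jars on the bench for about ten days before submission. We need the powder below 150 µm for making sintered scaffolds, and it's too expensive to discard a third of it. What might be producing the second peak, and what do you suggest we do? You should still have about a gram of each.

My best bet is that the second peak is clumps of your 90 µm particles. Polycaprolactone is far above its glass transition at room temperature, so fine powder can cake during storage, especially somewhere warm or if it was opened cold and collected condensation. The other strong possibility is incompletely milled pellet, if the new operator used a larger load, less cooling or different settings, or skipped a sieving step. Diffraction alone can't distinguish these.

I suggest we examine the retained powder under a microscope, then remeasure the best and worst samples with surfactant, before and after brief sonication, keeping them cool. Loose clumps will disperse and the peak will shrink, while fused clusters or solid fragments will persist but look quite different. If there are no large particles, we'll check our measurement for bubbles.

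You shouldn't need to discard anything. Dry the powder under vacuum at room temperature and brush it through a 150 µm sieve, which should recover loose clumps. Remill what remains in small loads, starting with a 15 minute precool and four 2 minute cycles at about 10 per second, with 2 minutes of cooling between. Let the vial warm before opening, then sieve again.

Store the powder refrigerated with desiccant, warming it before opening, and sieve just before sintering. It's also worth comparing both operators' settings and storage times before the next batch.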